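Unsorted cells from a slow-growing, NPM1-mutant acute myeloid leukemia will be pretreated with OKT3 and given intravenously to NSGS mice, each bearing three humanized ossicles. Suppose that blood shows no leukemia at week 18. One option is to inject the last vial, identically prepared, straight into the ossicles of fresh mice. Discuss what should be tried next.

This option changes the destination while retaining a purge that may depend on it. Cells that are only coated with antibody must still be cleared, and a plausible but untested idea is that niches do this worse than blood.

Patient T cells could thus survive in the ossicles and cause graft-versus-host disease before the leukemia establishes, wasting the last vial. OKT3 that suffices intravenously can fail locally. Because laboratories report mixed outcomes, check monthly for human CD3-positive cells reaching 1%.

There is also little to gain, since intravenous cells colonize ossicles about as well, even in unirradiated mice. Weak grafts often miss the blood, so continue to about 30 weeks, welfare permitting, and analyze each ossicle. Any repeat relying on OKT3 alone should remain intravenous. If local injection becomes essential, first deplete T cells physically or purify the blasts.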